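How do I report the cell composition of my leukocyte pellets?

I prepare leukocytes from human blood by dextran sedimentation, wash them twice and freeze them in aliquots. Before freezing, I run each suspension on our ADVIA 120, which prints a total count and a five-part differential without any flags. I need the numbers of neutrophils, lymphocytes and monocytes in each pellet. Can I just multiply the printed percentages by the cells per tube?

Best answer: Keep the total from the baso channel, but disregard that differential, even unflagged. The ADVIA classifies cells by myeloperoxidase, which neutrophils release during even gentle isolation. Some then stain weakly enough to enter the monocyte gate, inflating monocytes and lowering neutrophils. The baso channel reads nuclear features and is unaffected.

Multiply its concentration by your aliquot volume to get cells per pellet. Before freezing, obtain the fractions from a stained cytospin or from flow cytometry with lineage markers, and multiply each fraction by that total.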